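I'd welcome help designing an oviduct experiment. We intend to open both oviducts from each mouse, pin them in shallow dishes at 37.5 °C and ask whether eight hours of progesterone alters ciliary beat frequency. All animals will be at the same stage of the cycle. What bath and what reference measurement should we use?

The reference matters because eight hours separate the start from the finish. Excised tissue can change pace unaided over such an interval, even while looking healthy. Should oviduct accelerate, comparison with its starting value could conceal a real slowing by progesterone.

That is only a possibility for oviduct, but mouse trachea does accelerate. It beats for twelve hours at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, gaining roughly a third in frequency for reasons unknown. Without glucose it slows. It needs no added calcium, magnesium or buffer, but your hormone response might depend on outside calcium, so don't copy that omission.

Start with a buffered medium containing calcium, potassium and glucose, and chart untreated oviduct in it for eight hours. Then give one oviduct progesterone and its partner vehicle, and use the partner's eight-hour frequency as your reference.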